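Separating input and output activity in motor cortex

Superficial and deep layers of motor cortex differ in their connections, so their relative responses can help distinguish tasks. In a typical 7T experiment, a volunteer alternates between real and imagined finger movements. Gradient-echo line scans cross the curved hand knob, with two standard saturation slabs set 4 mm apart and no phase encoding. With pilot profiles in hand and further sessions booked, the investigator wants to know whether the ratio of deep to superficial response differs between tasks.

The ratio is meaningful only if each position along the line represents one depth. Thick slabs undermine this because their transition width is roughly proportional to thickness divided by time-bandwidth product. Signal survives well beyond the displayed opening, and the readout adds it to the target's signal. In curved cortex, a supposedly deep sample may then include superficial tissue.

First establish what the pilot sampled. A +4 mm gap yields roughly 7–9 mm on some installations, while others achieve that only with overlap. The difference is not yet explained, so local measurement is essential.

1. Set slabs of thickness T at centres ±(T + G)/2, with G negative for overlap.
2. Obtain phase-encoded images at the functional timing, plus an unsaturated reference. Start with the pilot's +4 mm and reduce G, passing zero only while sufficient centre signal remains.
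3. Average about ten profiles across the line. Record full width at half maximum (FWHM) and centre signal relative to the reference. Divide outside signal by total signal for both the FWHM and the intended width, since the first measure makes broad lines look clean.
4. Identify the narrowest setting with adequate temporal SNR, and compare its measured width with the anatomy.

Expect 6–9 mm. This serves broad activation in flat cortex, but forcing it down to suit the hand knob destroys much of the line's own signal. The remaining sessions therefore need four custom Shinnar–Le Roux bands, which can reach about 4 mm.

Program two 15 mm inner bands, 3 mm apart, with time-bandwidth product 19, duration 7.8 ms and flip angle 110°. Add two 120 mm outer bands (product 2.7, 3.8 ms, 120°), keeping their soft edges clear of the line. Lower peak power by root flipping, and use a TR near 250 ms, because SAR becomes limiting around 200 ms.

Check width, centring and residual fat on a saturated, phase-encoded image each session. A sharper profile does not establish better functional sensitivity, so confirm that both depths respond measurably before comparing ratios.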